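Promoter models are built to predict how far a repressor will lower expression. For T7 promoters in E. coli they promise too much if they assume one common background. A leak persists at saturation and grows with polymerase supply, possibly through access just after DNA replication.

Vowel-altering software is supposed to be able to cancel the variation that speakers hear in their own voices. A large share can remain, probably from imperfect tracking and filtering, making unchanged corrections look independent of hearing. Both methods put a nominal zero in place of a measured one.

Exercise

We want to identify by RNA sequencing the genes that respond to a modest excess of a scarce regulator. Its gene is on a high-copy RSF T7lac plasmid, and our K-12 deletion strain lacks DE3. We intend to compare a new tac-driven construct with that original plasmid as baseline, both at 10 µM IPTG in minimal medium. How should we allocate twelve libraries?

Solution

The allocation presumes a silent baseline, but a disabled source can remain influential when it is abundant. Absent T7 polymerase matches the saturating repressor or the software setting, and copy number supplies the magnification. Targets could respond in both groups and be scored as unregulated, however many replicates we buy.

Here the remainder can also be put to work. On evidence from one regulator, such a plasmid can give IPTG-adjustable levels above native without T7 polymerase, possibly via the host's enzyme. Before cloning, titrate it at 0, 3, 5, 10 and 15 µM IPTG, and immunoblot beside wild type with a regulator-specific antibody. If a dose gives the desired excess, assign six libraries to it and six to empty vector at the same dose.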